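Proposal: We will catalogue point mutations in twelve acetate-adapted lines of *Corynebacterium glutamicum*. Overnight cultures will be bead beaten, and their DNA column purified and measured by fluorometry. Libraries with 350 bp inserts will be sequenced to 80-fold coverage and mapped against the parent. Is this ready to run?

Review: The cells are opened by force, and whatever breaks a sturdy envelope tends to break the long molecules inside. That matters when the measurement needs pieces longer than those that survive. In this species, physical lysis can leave only 2–8 kb, and detergents alone fail. Long-read projects therefore have reason to use detergents with Zymolyase, a yeast-lysing preparation whose accompanying protease may help release DNA of about 20 kb.

Your inserts, however, are 350 bp. Even a 2 kb fragment is several times that length, and library preparation will cut it further. I recommend approval as written. Bead beat all twelve lines, purify on columns, and make the libraries in the usual way.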